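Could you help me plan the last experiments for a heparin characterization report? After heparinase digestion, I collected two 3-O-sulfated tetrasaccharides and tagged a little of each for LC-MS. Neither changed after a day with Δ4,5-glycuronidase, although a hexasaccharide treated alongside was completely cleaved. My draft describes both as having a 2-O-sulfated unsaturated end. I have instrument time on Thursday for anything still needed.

What catches my eye is that both survivors are 3-O-sulfated tetrasaccharides. These frequently withstand glycuronidase without any terminal 2-O-sulfate, so your hexasaccharide shows only that the enzyme was active.

On Wednesday, start a 24-hour incubation of each with Δ4,5 2-O-sulfatase, keeping untreated controls. On Thursday, check for parent depletion and a differently retained product weighing 79.96 Da less. Also scan the untagged fractions against sulfated and unsulfated standards, expecting 2-O-sulfation to pull the 232 nm maximum roughly 2 nm shorter. Keep your draft's claim only where both signs appear.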